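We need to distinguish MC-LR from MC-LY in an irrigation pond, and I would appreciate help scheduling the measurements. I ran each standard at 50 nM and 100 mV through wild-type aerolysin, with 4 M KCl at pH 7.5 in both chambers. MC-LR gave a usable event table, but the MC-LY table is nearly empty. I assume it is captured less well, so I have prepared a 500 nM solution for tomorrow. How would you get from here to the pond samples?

What stands out is that MC-LY received the same concentration and voltage as MC-LR. Those settings suit MC-LR, but the more hydrophobic MC-LY can already overload aerolysin at 50 nM, particularly at low voltage. Capture is efficient and residence is long, and an excess brings two-level blockades that frequently do not end. Your table may be empty because the pore was rarely open. Going to 500 nM would compound that.

1. Open the original MC-LY trace and look for stepped drops or long stretches below baseline.

2. Start again with fresh solution containing at most 25 nM MC-LY in cis, and apply 160 mV. Repeat 50 nM MC-LR at 160 mV so that the references match.

3. Confirm that blockades now have one level and clear by themselves. These are working concentrations with little evidence on their margins, so halve the loading if steps remain. If events are clean but seconds apart, extend the run.

4. Schedule at least three pores and over 500 events for each standard, with the dwell limit set to 10 seconds.

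5. Convert events to percent blockade using 100 × (I₀ − I)/I₀, with I₀ the open level and I the blocked level. Fit Gaussians, expecting centers between 40 and 60%. Fit dwell times exponentially, but rely on blockade for identity.

6. Calibrate each congener at several concentrations up to its working value, taking frequency from an exponential fit of the intervals between events.

7. Pass unconcentrated pond water through a 0.2 µm filter, bring it to 4 M with solid KCl, and record under the calibration conditions alongside blanks. Dilute if it sticks or reads above range. Afterward, add a small spike of each standard in turn to verify the peaks.

Field accuracy is not yet well established, so have a few pond samples checked by LC–MS/MS.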